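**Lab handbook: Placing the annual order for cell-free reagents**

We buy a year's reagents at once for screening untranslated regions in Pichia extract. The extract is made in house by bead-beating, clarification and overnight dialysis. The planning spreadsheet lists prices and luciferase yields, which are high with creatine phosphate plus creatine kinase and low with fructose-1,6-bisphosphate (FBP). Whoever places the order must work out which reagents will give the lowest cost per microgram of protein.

Yields from dialysed extract can undervalue FBP, probably because dialysis removes small molecules needed for glycolysis. Creatine phosphate with its kinase is self-contained.

1. Make fresh extract and leave half undialysed, since adding back NAD and phosphate appears insufficient. Extra NAD can even lower undialysed yields.
2. Test both sources in both halves at 20 mM, with 35% extract, one reporter and no-template controls. Undialysed, FBP may yield roughly double what creatine phosphate does, though evidence is limited.
3. Tune each source and confirm across batches before calculating costs, because a reversal changes the order.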